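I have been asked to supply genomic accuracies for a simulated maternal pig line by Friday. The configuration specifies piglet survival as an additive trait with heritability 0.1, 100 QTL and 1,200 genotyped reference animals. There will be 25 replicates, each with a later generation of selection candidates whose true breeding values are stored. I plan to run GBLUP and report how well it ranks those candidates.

A hasty recommendation to replace GBLUP with a random forest would promise a gain that this trait does not offer. I can see the temptation. In simulated pigs, a tuned forest wins on additive traits with about 50 QTL, especially with a small reference and heritability around 0.1. But my configuration has 100 QTL, and by that point its lead is already gone. Sharing the reference size and heritability is not enough, because QTL number largely settles the ranking.

The other alternatives do not help either. Residual neural networks can beat GBLUP at 100 QTL, but they need about 10,000 reference animals or more, and I have 1,200. Support vector regression is consistently slightly worse. Among these methods, my original choice is right.

First, I will code the marker genotypes as 0, 1 and 2, and centre each marker by subtracting twice its allele frequency, p. Calling that matrix Z, I will calculate G = ZZ′ / [2Σp(1 − p)] for reference animals and candidates together.

Second, I will fit the reference records with a mean, any simulated fixed effects and a random breeding value whose covariance is proportional to G. I will estimate the variance components from the reference animals alone.

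Third, I will predict the candidates through their genomic relationships, keeping their own records and true values out of the fit.

Fourth, I will correlate predicted and true breeding values among the candidates in each replicate. I will also regress true on predicted values, expecting a slope near one, so I do not plan any rescaling.

Finally, I will average the correlations and slopes over all 25 replicates, dividing each standard deviation by five to obtain its standard error. Those GBLUP figures are what I will send on Friday.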